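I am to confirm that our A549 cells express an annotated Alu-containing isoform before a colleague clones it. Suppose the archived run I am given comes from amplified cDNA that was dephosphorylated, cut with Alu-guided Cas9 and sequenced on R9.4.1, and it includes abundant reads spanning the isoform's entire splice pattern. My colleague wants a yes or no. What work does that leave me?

My first thought is that this preparation wastes a flow cell. When repeats in amplified human cDNA are targeted with only phosphatase before the cut, adapter takes over more than half the pores. If I were making a library today, I would block with terminal transferase and ddGTP, purify, dephosphorylate, cut, digest with protease, inactivate it, dA-tail and ligate. Blocking nearly clears the adapter from the pores, digestion gives about four times the yield, and together they improve early output around fortyfold.

But what would those reads buy me? Low yield makes an absence hard to interpret and leaves rare transcripts poorly counted. Here the isoform is already covered abundantly, and I am being asked only whether it is there. Sequencing more molecules cannot take away the ones already read. The routine analysis is enough.

1. I will check the sample sheet to make sure that the files belong to our A549 stock.
2. I will map the reads to the human genome with a spliced aligner and drop ambiguous placements, so that the assignment rests on sequence outside the Alu.
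3. I will compare the junctions with the annotation, especially those that separate this isoform from its relatives. Spliced-out introns will also distinguish the reads from contaminating genomic DNA at that locus.
4. I will look through the alignments in a genome browser. Reads that begin at the guide site are expected, since that is where the molecules were cut.
5. I will save the supporting read names and a browser image for my colleague, and word the conclusion as one about presence.

None of this calls for new cDNA or another flow cell. I will document the isoform from the archived run and tell my colleague to go ahead with the cloning.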